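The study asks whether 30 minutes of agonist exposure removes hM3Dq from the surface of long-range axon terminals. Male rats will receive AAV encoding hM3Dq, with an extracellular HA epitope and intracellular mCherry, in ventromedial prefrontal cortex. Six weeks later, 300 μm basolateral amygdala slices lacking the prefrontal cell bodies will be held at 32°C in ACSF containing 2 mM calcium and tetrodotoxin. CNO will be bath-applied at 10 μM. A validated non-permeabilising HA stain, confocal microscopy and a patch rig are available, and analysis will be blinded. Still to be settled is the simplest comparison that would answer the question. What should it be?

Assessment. Removal from the surface should reduce extracellular HA staining on axons that still contain mCherry. Patch recording would be less direct, because a fading response could reflect desensitisation of receptors that remain in the membrane, or changes in transmitter release. The stain is therefore the appropriate readout, provided a decrease can be attributed to agonist acting at the terminals.

Severed axons may deteriorate or turn over receptor during incubation at 32°C, which would also lower staining. A vehicle slice from the same rat, held for the same time, shares those losses. Expression and antibody penetration will vary too, but pairing within animals, dividing HA by the receptor's own mCherry signal and imaging at matched depths account for that variation. Internalised receptor should remain fluorescent over half an hour, since mCherry tolerates endosomal acidity well.

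Indirect drug action is another candidate. Conversion of CNO to clozapine is chiefly a concern after systemic dosing, and either ligand would activate this receptor. The prefrontal cell bodies are absent and tetrodotoxin blocks propagated firing, leaving little route for somatic or network effects. A group lacking the receptor would have no HA signal to lose and would add nothing here.

Finally, bound agonist could in principle hide the epitope without moving the receptor. CNO, however, occupies a pocket within the transmembrane bundle, whereas HA is a short linear tag exposed outside it, so masking is improbable. Staining after treatment and fixation also means that antibody can neither drive uptake nor be carried inside beforehand, and the non-permeabilising procedure is already validated.

None of these considerations warrants another arm. The comparison will be 30 minutes of 10 μM CNO against 30 minutes of matched vehicle in paired amygdala slices, measuring surface HA relative to mCherry in boutons selected on the mCherry channel, with the rat as the unit of analysis. A lower ratio after CNO can be taken, with good confidence, as net loss of receptor from the terminal surface.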